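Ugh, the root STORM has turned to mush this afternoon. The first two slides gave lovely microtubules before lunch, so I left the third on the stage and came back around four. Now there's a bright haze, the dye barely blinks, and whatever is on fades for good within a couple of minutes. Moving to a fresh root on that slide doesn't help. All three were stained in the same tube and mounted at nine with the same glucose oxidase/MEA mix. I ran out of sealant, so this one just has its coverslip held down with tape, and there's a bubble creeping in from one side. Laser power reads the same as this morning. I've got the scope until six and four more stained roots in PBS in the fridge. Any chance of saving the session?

Yes, very likely. Air has been getting under that coverslip since nine, so the buffer is almost certainly spent and acidified. That explains the poor blinking and permanent bleaching, and your refrigerated roots should be fine.

1. Make fresh buffer from stocks, discarding this morning's mix. Use your usual recipe, or 50 mM Tris at pH 8, 10 mM NaCl, 10% glucose, 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and your usual MEA concentration. Add the enzymes last.
2. Soak one root in it for 10 minutes in a full, capped tube, which also lets it warm up.
3. Mount in more fresh buffer without bubbles, blot the edges and seal all the way round. Vacuum grease, Vaseline or melted paraffin will do, or borrow some nail polish.
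4. Let it settle for 5 to 10 minutes, then test with this morning's settings. You should be acquiring by about 4:45.

If blinking is still poor, check that the buffer is near pH 8 and try a new MEA aliquot and fresh enzyme. If it blinks well but stays hazy, clean the objective, replace the oil and reset the illumination angle.

Keep the other three roots dark in PBS until the first works, as they'll last until another session. Unbleached roots on the taped slide may also recover after rinsing and remounting.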